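On a seedling in liquid culture, clumping Bacillus can build a film thicker than the root itself. Rinsing tears much of it off, so colony counts underrate these strains against dispersed ones. Any wash that removes one kind of thing more readily than another changes the comparison that follows.

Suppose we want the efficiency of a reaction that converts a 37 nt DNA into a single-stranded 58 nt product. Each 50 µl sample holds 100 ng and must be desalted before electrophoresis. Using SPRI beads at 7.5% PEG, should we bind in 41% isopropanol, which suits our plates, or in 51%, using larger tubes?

Here too, a liquid is thrown away before two populations are compared, and whichever is held less securely will be undercounted. The beads correspond to the root, and the unreacted 37-mer to the lost film, although it fails to attach in the first place. Gentler washing therefore cannot save it, and the reaction will look more complete than it is.

Short strands need a surprising amount of isopropanol. At 41%, expect about 11% of the 37-mer and 80% of the 58-mer, so a half-finished reaction appears nearly 90% complete. Choose 51%, which recovers about 80% of the 37-mer. Add 163 µl of bead suspension (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol, and process a known mixture alongside to measure the remaining bias.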